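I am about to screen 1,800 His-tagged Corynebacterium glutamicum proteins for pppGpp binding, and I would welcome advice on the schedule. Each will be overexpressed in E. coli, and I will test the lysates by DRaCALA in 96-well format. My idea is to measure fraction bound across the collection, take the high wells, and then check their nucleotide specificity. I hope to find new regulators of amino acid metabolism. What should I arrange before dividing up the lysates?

Reserve enough of every lysate for two full screens, one of them with unlabeled GTP. Your schedule tests specificity only after a protein has become a hit. A real target can fall just short without competitor yet be among the best hits with GTP, and it would never reach your second stage.

1. Use about 0.2 nM ³²P-pppGpp throughout. Run the entire collection without competitor, and run it again with 100 µM GTP. That concentration works, though it is not an established optimum.
2. Score each plate separately in each condition. Subtract the plate's mean fraction bound from each well's value, then divide by the plate's standard deviation.
3. Advance every well scoring above 2.5 in either screen. Expect many plain hits to drop out with GTP. Demanding success in both would throw away what each screen alone contributes.
4. Regard hits that remain or emerge with GTP as candidate selective binders. Those that vanish may also bind GTP.
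5. Purify the candidates and measure binding curves. Withstanding 100 µM GTP does not demonstrate selectivity at the millimolar levels inside cells.

The benefit is known for just one protein, Bacillus anthracis PurR expressed in E. coli, so I cannot predict your extra yield. GTP probably quiets the background from proteins that bind both nucleotides, but that is unproven, and simply repeating a plain screen might also lift a borderline well.

If you are tempted to omit the GTP screen, test that choice first. Dilute a known selective binder into empty-vector lysate to straddle the cutoff. Run the series beside a typical plate, with and without GTP, in three paired runs. Score against library wells only, and include a GTPase to verify competition. Improvement beyond the scatter between runs supports both screens. Without it, a plain screen with near-cutoff wells retested both ways is reasonable. Until you have that answer, aliquot for two screens and pursue hits from either.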